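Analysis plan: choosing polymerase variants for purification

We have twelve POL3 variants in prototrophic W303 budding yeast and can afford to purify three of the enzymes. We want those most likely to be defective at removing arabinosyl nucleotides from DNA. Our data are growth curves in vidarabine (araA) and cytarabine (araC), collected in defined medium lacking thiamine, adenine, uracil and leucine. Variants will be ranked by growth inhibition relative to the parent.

The existing curves cannot support this ranking. Enough drug enters in this medium, but yeast barely performs the first phosphorylation, so defective polymerases can appear normal. We will first integrate human adenosine kinase (ADK) for araA and human deoxycytidine kinase (DCK) for araC into every strain. No foreign transporter is needed. Keeping the same medium, we will titrate from 10–20 μM to find doses that spare the engineered parent but inhibit an engineered Pol δ proofreading mutant. After blots confirm comparable kinase expression, we will repeat the curves and rank the variants.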